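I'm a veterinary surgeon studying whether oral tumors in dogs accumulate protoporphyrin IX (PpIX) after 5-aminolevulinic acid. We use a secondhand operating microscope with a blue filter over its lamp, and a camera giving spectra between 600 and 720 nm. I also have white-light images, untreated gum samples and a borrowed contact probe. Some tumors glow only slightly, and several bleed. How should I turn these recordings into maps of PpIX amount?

Your lamp decides the background model. Red light slipping past its filter reflects from wet gum and can turn a falling autofluorescence baseline into a rising one. Insisting that it fall would add uncertainty and probably shortchange your dim tumors.

Use least squares with nonnegative PpIX and photoproduct spectra, plus a line, b₀ + b₁(λ − 660)/60, **whose slope and intercept can have any sign**. Elaborate it only if untreated gum, blank phantoms or highlights leave patterned residuals. Evidence is thin, so check recovery of known signals added to blanks.

Bleeding makes fixed cutoffs misleading. Instead, find the 99.99% half-width h of the PpIX amplitude a from s²(AᵀA)⁻¹ (residual variance s², design matrix A). Shade by max(0, 1 − h/a), leaving a = 0 unshaded.

For amounts, divide fluorescence by Rx·Rm^p, taking calibrated reflectances at 465–485 and 625–645 nm respectively. Set p, correction limits and scale with realistic phantoms, and be skeptical below about 1% blood. Finish by checking against your probe and blank-matched dilutions, requiring contrast-to-noise above three.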